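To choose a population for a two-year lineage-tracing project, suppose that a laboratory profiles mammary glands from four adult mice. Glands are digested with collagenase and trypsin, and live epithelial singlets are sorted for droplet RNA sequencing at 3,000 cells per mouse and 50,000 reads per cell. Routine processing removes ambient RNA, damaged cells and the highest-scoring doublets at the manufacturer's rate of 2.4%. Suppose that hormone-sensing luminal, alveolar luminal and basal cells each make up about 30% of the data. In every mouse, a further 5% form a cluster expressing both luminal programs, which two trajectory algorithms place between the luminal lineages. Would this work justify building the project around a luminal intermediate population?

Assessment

A droplet containing both luminal programs could hold one intermediate cell or two ordinary ones. Chance pairing is easy to estimate. With each lineage at 30%, the share of random doublets combining the two is 2 × 0.3 × 0.3, or 18%. Multiplying by 2.4% gives about 0.4% of droplets, far short of 5%.

Ambient RNA is also a poor explanation. It has been corrected for, and any remainder should spread across all populations, including basal cells, without creating a distinct cluster with just two programs.

The manufacturer's rate, however, describes separate cells entering droplets independently. In the mammary gland, hormone-sensing and alveolar cells are neighbours joined by tight junctions and desmosomes, and some pairs can survive collagenase and trypsin. Singlet gating reduces their number, but compact pairs can pass, depending on their orientation. These would come on top of the chance doublets. Removing 2.4% of 3,000 profiles discards only 72, while the cluster holds about 150 per mouse, so even perfect doublet scoring could leave this many behind. We would need only about one in thirteen remaining luminal profiles to be an attached mixed pair.

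Does agreement among mice and algorithms help us? The same anatomy and digestion would yield similar pairs in every animal. A summed profile also lies between its two components in expression space, so both algorithms would place it there whether or not any cell was changing identity. Neither observation separates the explanations.

This work does not yet justify the project. There is a substantial risk that the cluster consists of undissociated pairs, although a true intermediate remains possible. Before committing two years, we should probe intact sections for transcripts specific to each program, with membrane and nuclear stains to resolve individual cells in three dimensions. We would proceed only if both programs appear within single cells at something approaching the predicted frequency.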